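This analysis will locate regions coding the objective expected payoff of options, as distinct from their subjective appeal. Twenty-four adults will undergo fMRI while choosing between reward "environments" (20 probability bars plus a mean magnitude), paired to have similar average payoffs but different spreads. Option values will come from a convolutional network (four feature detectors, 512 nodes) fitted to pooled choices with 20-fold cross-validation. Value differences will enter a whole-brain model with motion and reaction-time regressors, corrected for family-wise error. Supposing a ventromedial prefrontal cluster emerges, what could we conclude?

I need to work out what the value regressor represents. The network is trained to predict choices, so it learns whatever makes people pick one environment over another, including attraction or aversion to spread, probability distortion and attention to prominent bars. Its output is an estimate of subjective value. Pooling makes that the group's shared preference, and cross-validation shows that it predicts new choices. Neither turns it into objective payoff.

Could the two be close enough for this not to matter? They might be if payoff differences dominated the choices. Here, however, the pairs have similar average payoffs and different spreads. The objective difference is deliberately small, so much of the systematic variation in the network's value difference is likely to come from preferences about spread. That is the very component the analysis hopes to exclude. Motion and reaction-time regressors and family-wise correction will not remove it.

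I could calculate expected payoff directly from the probabilities and magnitude, but I then worry about its range. If the pairs are tightly matched, its within-pair difference will barely vary, and a null result would say little. The summed payoff might still be usable if it varies across trials.

I would conclude that a ventromedial prefrontal cluster tracks the model's choice-derived value difference, consistent with subjective valuation. It would not show coding of objective payoff as distinct from appeal. To test that, enter the calculated expected payoff alongside spread and the network value, without serial orthogonalisation, and assess its unique contribution. If the present stimuli leave too little independent variation, add pairs in which mean payoff and spread vary separately, including some where people prefer the lower-paying option.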